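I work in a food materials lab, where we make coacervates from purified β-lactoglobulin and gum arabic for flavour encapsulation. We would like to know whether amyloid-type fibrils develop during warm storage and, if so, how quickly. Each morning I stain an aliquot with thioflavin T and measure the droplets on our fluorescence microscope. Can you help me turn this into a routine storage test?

Build the test around fluorescence from the entire suspension. A viscous coacervate can make thioflavin T glow without fibrils, and droplets can appear unaltered while fibrils accumulate. A test requiring brighter or misshapen droplets could therefore pass a converted batch. Evidence for unchanged brightness is narrow and visual, so compare your images with bulk kinetics to learn how your material behaves.

Hold sealed wells at the storage temperature with 10–20 µM dye and identical agitation. Starting at mixing, measure at 440 nm excitation and 485 nm emission every 15 minutes. Subtract a blank of gum arabic and dye at the same pH.

When a trace climbs clearly beyond control drift, let it level off. Divide its increase over the fresh value by its total increase, and report the time at which that ratio reaches 0.5. Repeat across separate batches.

Accept conversion only when negative-stain electron microscopy also reveals unbranched fibrils absent from fresh material. Log flat traces as no conversion detected, and examine grids over time, since some fibrils bind this dye weakly.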